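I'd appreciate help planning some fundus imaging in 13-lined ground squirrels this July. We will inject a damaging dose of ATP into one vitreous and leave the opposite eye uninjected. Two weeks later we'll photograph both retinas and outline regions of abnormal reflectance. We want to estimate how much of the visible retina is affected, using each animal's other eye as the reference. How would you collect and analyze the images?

Match the imaging conditions between the two eyes of each squirrel, since differences in illumination or focus can pass for differences in reflectance. Photograph both in one session, with equally dilated pupils, moist corneas, fixed exposure and gain, and corresponding fields.

Your choice of reference is reasonable. The time to distrust the opposite eye is when active-season squirrels get 30 μL of 1.2–1.5 mM sodium nitroprusside. Roughly half of saline-injected fellow eyes are then damaged as well, so each eye needs its own baseline and the controls must be separate, vehicle-only animals. You are using ATP, and uninjected eyes opposite damaging ATP doses look normal on fundus imaging, which is exactly your readout.

Set the criteria for abnormal reflectance in advance, and have someone outline the coded images without knowing which side was injected. Divide the abnormal area by the gradable area in each eye, then subtract the uninjected eye's fraction from the ATP eye's. Report the average difference and its confidence interval, counting each animal once. Go ahead with your within-animal comparison.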